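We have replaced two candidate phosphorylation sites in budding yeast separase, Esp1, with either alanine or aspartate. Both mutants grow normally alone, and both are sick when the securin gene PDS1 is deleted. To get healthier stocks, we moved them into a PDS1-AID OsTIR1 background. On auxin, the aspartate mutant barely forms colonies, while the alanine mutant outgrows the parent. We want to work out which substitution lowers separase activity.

Find out what extra wild-type ESP1 does to the parent on auxin before assigning either mutant. The need for this follows from how securin affects growth.

Securin helps separase enter the nucleus and become active, and it also inhibits it. As a rough model, write early separase activity as A = E × c × f, where E is the amount of enzyme, c is the fraction made competent, and f is the fraction of that left uninhibited.

Deletion raises f but cuts c, and anaphase is delayed. Opposite substitutions can both aggravate that state, so your deletion crosses give no direction.

A degron can leave a tenth to a fifth of the securin. If that preserves c while f rises, A becomes too high. This explanation is unproven, but you can test its consequence. For small changes in growth G,

ΔG ≈ s × ΔA.

A mutant gives you ΔG with two unknowns. Extra ESP1 makes ΔA positive, revealing the sign of s.

1. Measure residual Pds1 through a synchronous cycle.
2. Give the parent centromeric ESP1 or empty vector.
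3. Spot dilutions of these and both mutants at 25°C, with and without 500 µM indole-3-acetic acid. Adjust the dose until the parent grows weakly but measurably.
4. If extra ESP1 hurts, s is negative. Your alanine mutant is then less active and your aspartate mutant more active. If it helps, this assignment does not apply, and if it does nothing, s remains unknown.
5. Add each allele on a plasmid alongside wild-type ESP1. Since activities add, harm should increase from alanine to wild type to aspartate.
6. Film spindle poles after G1 release into auxin, expecting more premature elongation with aspartate.

Support for this reading is limited to phosphosite alleles in one background at 25°C, so determine s under your own conditions. A describes function in cells and does not establish catalytic rate.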